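The sucrose preference test is meant to measure reward in mice, as sucrose drunk over total fluid. But an unfamiliar injection, even of saline, can increase water drinking, probably through stress. Preference drops although sucrose intake hardly moves.

Now take a blot reporting phosphorylated GSK3β over total GSK3β. The inhibitor CHIR99021 can lower the total, for unknown reasons, so the ratio rises with no gain in phosphorylated protein. In each case, the intervention has reached the bottom of the fraction.

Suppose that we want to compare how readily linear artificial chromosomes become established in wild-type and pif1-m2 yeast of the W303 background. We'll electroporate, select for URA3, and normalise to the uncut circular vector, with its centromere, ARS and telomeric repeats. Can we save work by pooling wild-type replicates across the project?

Pooling presumes a sound, unchanging denominator, and ours may feel the mutation, just as total kinase feels the drug. If circle colonies fall, we'll overrate establishment in the mutant. Mice can be habituated, but a genotype doesn't wear off, so we might need a different reference.

Here's why I suspect it. In S288C pif1-m2, a circular fragmentation vector can give no transformants despite needing no repair, probably because of its telomere seed. Our vector and background differ, so first test our circle beside a seed-free URA3 CEN/ARS plasmid, 100 ng each, in both strains. If their relative yields differ between strains, adopt the seed-free plasmid for both. That shifts wild-type efficiencies too, so pool only replicates measured against the same control.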